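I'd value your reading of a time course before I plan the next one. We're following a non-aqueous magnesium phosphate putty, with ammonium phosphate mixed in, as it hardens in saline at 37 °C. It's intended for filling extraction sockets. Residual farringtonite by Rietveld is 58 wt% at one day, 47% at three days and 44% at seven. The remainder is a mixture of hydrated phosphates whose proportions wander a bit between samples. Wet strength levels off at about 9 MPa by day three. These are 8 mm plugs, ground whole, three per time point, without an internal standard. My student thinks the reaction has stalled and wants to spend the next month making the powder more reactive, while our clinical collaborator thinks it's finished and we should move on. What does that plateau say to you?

It says that setting is practically finished, with farringtonite left over, which is normal for these cements. I'd side with your collaborator, after one week of checks. Strength has levelled off, and 47 versus 44% could easily be scatter with three plugs.

There are three likely reasons for the residue, in this order:

- The ammonium phosphate has been consumed or has leached out. If yours is the diammonium salt, each gram converts only about 2 g of farringtonite to struvite and newberyite, so calculate that ceiling first. Raising it takes more salt.
- The outside has hardened and restricted water reaching the core, which grinding whole plugs would hide. This matters most clinically, and would call for a soluble porogen or a more water-miscible carrier.
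- Hydrates have coated the larger grains.

Finer milling is unlikely to help. In glycerol pastes it can stiffen the mix and replace most of the struvite with the monohydrate, dittmarite, without improving conversion, probably because fines restrict water entry. Your carrier may differ, which one finer batch would check.

To separate the three causes, split some seven-day plugs, probe the centres, and scan core and rim separately. A soft core, or one rich in farringtonite or dittmarite, points to water access. Then soak coarse fragments for three days in either saline or ammonium phosphate solution. Further conversion only with added salt indicates depletion, while little change in either suggests coated grains.

Bear in mind that 44 wt% doesn't mean 44% unreacted, because bound water adds mass and your refinement misses amorphous material. Compare samples by the fraction of magnesium in the products. Next time, add 20 wt% corundum and sample the starting putty and days 1, 3, 7, 14 and 28. Stop the reaction with isopropanol, dry at room temperature and grind gently, since inconsistent preparation may explain the wandering hydrates.

If the core is set, 9 MPa should be ample for a contained, unloaded socket. Your student's month would then be better spent on washout and setting in blood, degradation and cytocompatibility.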